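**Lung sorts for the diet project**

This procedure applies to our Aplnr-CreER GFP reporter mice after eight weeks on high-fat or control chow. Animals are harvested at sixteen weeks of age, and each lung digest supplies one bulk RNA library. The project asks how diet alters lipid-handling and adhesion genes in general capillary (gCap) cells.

1. Record live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as "gCap-enriched." About 4% of labeled cells in tissue occupy arteries and veins, including large ones. Imaging may miss tiny vessels, and sort purity is unmeasured.
2. Never certify purity with Gpihbp1, because labeled venules share it.
3. When carryover could mimic a diet effect, pilot CD157⁻ Kit-high gating with fluorescence-minus-one controls to reduce it.
4. Adopt these unproven gates only if Slc6a2, Amigo2 and Gja5 fall relative to the parent population, because markers you did not sort on provide independent evidence.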